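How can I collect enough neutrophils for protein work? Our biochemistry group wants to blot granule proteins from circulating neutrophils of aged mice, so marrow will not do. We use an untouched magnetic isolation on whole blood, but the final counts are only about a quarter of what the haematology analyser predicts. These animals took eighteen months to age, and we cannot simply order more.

You may be losing neutrophils that have platelets stuck to them, which washing will not fix. Check for CD41 on Ly6G-positive cells before selection. If it is common, get approval to deplete platelets with roughly 2 µg/g intravenous anti-GPIbα, several hours to a day before collection. You might harvest two or three times as many cells. Support for that figure is slim, so first compare the fraction recovered against isotype-treated donors. No downstream effects have been reported, but check CD11b and CD62L, because activation could release your granule proteins.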